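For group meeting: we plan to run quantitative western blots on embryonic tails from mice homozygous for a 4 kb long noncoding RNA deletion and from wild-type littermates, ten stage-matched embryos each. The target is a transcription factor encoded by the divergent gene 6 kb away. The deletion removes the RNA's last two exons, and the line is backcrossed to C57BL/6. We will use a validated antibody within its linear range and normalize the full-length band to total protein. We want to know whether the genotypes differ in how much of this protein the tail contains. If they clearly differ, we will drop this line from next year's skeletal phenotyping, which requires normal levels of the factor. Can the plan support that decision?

A quantitative western works when band intensity tracks the amount of the same protein in both groups. Your deletion removes the far end of the RNA gene, away from the factor's coding sequence, so the band's size and epitope should be unchanged. The validated antibody and linear range cover the signal, and total protein normalization avoids relying on a housekeeping gene that might itself respond.

The usual difficulty with such a deletion is that it could remove an enhancer as well as part of the RNA. Backcrossing is also unlikely to have separated it from any variants in a gene only 6 kb away. Either would matter if you were claiming that the RNA regulates the factor. However, those features travel with the line, and an abnormal level makes the mice unsuitable whichever of them causes it.

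Embryonic tails change quickly, so a developmental delay could mimic a difference in expression, but stage matching addresses that, while littermates control for the maternal environment. Mutant tails could also contain a smaller proportion of expressing cells, which a lysate cannot distinguish from less protein per cell. That would still be an abnormal amount of factor in the tail, which is what you are asking about.

That leaves precision. If variation between embryos were around 20%, ten per genotype would give a standard error of about 9% on the difference, so you could expect to detect a change of roughly 25 to 30%. A subtler change might be missed, and an inconclusive result would not prove that levels are normal, but your rule is to act on a clear difference.

The plan can support that decision. Run it as designed, and drop the line if the genotypes clearly differ.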